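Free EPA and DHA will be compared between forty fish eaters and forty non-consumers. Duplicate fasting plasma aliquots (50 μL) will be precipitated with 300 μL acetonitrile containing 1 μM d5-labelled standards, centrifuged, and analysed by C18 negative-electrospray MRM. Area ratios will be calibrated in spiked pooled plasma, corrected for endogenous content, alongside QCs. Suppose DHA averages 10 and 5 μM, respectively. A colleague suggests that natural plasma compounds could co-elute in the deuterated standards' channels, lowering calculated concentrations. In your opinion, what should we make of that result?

I first ask what could appear in those channels. Deprotonated d5-DHA is at about m/z 332 and d5-EPA at 306. The carbon-13 isotopologues of adrenic acid (22:4) and dihomo-γ-linolenic acid (20:3) have those nominal masses and can also lose carbon dioxide, so the suggestion has a chemical basis. However, each has two fewer double bonds than the corresponding standard and should elute appreciably later on C18. Natural DHA does nearly co-elute, but its contribution five mass units up is negligible.

How much interference would matter? Adding 300 μL of 1 μM standard to 50 μL of plasma gives the equivalent of 6 μM in the sample. Free adrenic acid is roughly 1 μM or less, with a first isotope peak about a quarter of that. Even with complete co-elution and similar response, I get an error of only roughly 4%.

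Would that cancel? The plasma calibrators contain the pool's own background, so a shared contribution is largely absorbed into the calibration. Only departures from the pool remain, and diet could produce some. But to manufacture a twofold difference, non-consumers would need extra signal about equal to the entire internal standard, far beyond my estimate. Extra interference in fish eaters would instead shrink the difference. Ion suppression could also vary with diet, but the nearly co-eluting labelled standard should track it closely.

I would take the result at face value: fasting free DHA averages about twice as high in the fish eaters, approximately 10 versus 5 μM, which is biologically plausible. Interference in the standard's channel is very unlikely to explain the difference or materially lower either value. Extracting a few samples from each group without internal standard would cheaply document that for your colleague, but I see no reason to change the method.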